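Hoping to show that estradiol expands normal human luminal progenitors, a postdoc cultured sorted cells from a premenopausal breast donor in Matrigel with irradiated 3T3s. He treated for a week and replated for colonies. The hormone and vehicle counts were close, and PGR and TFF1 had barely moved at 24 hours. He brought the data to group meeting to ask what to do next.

Most people would try another donor or more hormone. Both leave the likely cause in place: fibroblasts alone can almost double progenitor frequency, hiding most of an estradiol effect of similar size.

He should repeat without them, seeding 50,000 progenitors per 50 µL gel, which is dense enough for precultured cells to persist. After a week in phenol red-free medium with 100 µg/mL bovine pituitary extract, he should remove the extract and treat for a week with vehicle, 10 nM estradiol, 500 nM fulvestrant, or both compounds. Feeders return for the colony assay. Colonies per epithelial cell plated should stay near input with vehicle, and fulvestrant should cancel any estradiol gain.

His two flat transcripts do not condemn the culture, although estradiol usually induces PGR. He should read PGR, GREB1, H19 and ESR1 together in hormone-deprived spare gels after 24 hours of treatment, and consider a day-seven sample.

This advice rests on little evidence and may not hold in every lab. Parallel wells with 200,000 feeders and unchanged progenitor numbers would test it.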